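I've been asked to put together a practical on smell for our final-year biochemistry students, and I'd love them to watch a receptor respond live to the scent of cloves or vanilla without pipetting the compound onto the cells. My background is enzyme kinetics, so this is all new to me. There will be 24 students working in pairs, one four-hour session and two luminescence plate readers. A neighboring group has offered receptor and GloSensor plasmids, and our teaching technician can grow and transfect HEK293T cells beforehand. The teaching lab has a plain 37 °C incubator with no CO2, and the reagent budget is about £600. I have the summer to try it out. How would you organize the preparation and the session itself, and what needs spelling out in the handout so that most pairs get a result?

I'd use the mouse receptor mOR-EG (Olfr73), which detects eugenol from cloves and vanillin. Ask for Rho-tagged receptor, its trafficking helper RTP1S and GloSensor 22F.

1. Over summer, confirm responses to 100 µM liquid eugenol, then test vapor from 0.01 to 10% in mineral oil. Vanillin is much less volatile, so keep it optional.
2. Spend the budget on white plates, poly-D-lysine, transfection reagent, forskolin and D-luciferin, a cheaper alternative to GloSensor reagent.
3. Seed 20,000 cells per coated well two days ahead and transfect the next day, including no-receptor controls. Prepare one partial 96-well plate per pair, plus spares.
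4. Two hours before class, load with 50 µL HBSS containing 10 mM HEPES and 2 mM luciferin. Keep plates dark at room temperature, with no CO2 needed.
5. Allow 45 minutes for briefing, two hours for six 20-minute slots per reader, and the remainder for analysis.
6. Each pair reads a baseline, adds eugenol on filter paper between wells, replaces the lid and reads for 12 minutes at one second per well. Finish with 10 µM forskolin.

The handout should give a plate map, an example trace and the fold-over-baseline calculation. Tell students to leave the full 50 µL in every well, since draining to help the scent reach the cells tends to weaken the response. They should also open eugenol away from plates and change gloves afterwards.

Rehearse consecutive runs, since odor lingers in readers, and keep liquid eugenol as a rescue.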